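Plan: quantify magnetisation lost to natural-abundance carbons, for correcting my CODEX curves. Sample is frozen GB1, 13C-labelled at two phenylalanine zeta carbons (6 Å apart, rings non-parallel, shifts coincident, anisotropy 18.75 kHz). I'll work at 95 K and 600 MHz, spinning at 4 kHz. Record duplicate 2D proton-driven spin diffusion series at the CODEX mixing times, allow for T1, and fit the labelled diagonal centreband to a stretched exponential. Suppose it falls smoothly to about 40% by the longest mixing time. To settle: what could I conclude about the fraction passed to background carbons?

Your correction assumes that exchange between the two labels leaves the diagonal centreband unchanged, because their shifts coincide. But only their isotropic shifts coincide. The rings are non-parallel, and an 18.75 kHz anisotropy at 4 kHz spinning gives each carbon a broad sideband pattern that depends on its orientation. With rotor-synchronised mixing, as in CODEX, magnetisation that hops to the other ring reappears largely in cross-peaks between different sideband orders. It leaves the diagonal centreband without leaving the labelled pair, and allowing for T1 does not restore it.

This effect is large. At 6 Å the dipolar coupling is about 35 Hz, and the resulting exchange is exactly what your CODEX mixing times are chosen to capture. At equilibrium, half the magnetisation sits on the other label, and only a modest part of that half returns to the centreband. As a rough estimate, the peak could fall to 55–65% with no background transfer at all, depending on the angle between the tensors. Transfer to natural-abundance carbons is also plausible, since GB1 carries about three per molecule, but a smooth stretched exponential cannot separate the two processes.

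You therefore cannot conclude that 60% passed to background carbons. That is effectively an upper limit. If the pair has fully equilibrated, the rough plateau above would imply a background loss nearer 30–40%, but that is too dependent on geometry to use. Correcting with your fitted decay would remove some of the real CODEX exchange and distort the distance.

Instead, integrate the whole labelled sideband pattern in each 2D spectrum, including every cross-peak between sideband orders. That sum is conserved under exchange within the pair, so its T1-corrected loss measures transfer to resolved background carbons. Check it against the growth of aliphatic and carbonyl cross-peaks. A singly labelled sample under the same conditions would give an independent measure.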